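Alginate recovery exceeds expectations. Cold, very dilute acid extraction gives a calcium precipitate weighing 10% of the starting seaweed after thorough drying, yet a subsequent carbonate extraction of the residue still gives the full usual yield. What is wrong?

Your first precipitate almost certainly contains little alginate. Cold, very dilute acid leaves alginate in the weed, calcium-bound or as insoluble alginic acid, which is why the carbonate step still gives its full yield.

Calcium precipitation is not selective, so even an HCl extract can give a pellet containing fucoidan and trapped salts. Adding ethanol brings down more fucoidan, along with laminarin. Your reagents may contribute too. Sulfuric acid would give calcium sulfate, and citric or oxalic acid their own sparingly soluble salts. If you neutralised with carbonate or made the extract alkaline, suspect calcium carbonate, phosphate or hydroxide. Switching to HCl and keeping the liquor acidic avoids these reagent salts.

Run a blank without seaweed through the same steps, as any precipitate there comes from your reagents. Then ash some of your solid at 550 °C. Calcium alginate leaves roughly a fifth to a quarter of its weight, whereas inorganic salts leave most of theirs and citrate about half. Fizzing in acid points to carbonate. If it still looks organic, run FTIR beside known calcium alginate, looking for fucoidan's strong sulfate band near 1240 cm⁻¹. To quantify any alginate, hydrolyse a washed portion alongside a known alginate and measure mannuronic acid, guluronic acid and fucose by ion chromatography.

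Report only the carbonate fraction as your alginate yield, and the first as "CaCl₂-precipitated solids, alginate content undetermined" until analysed. Next time, treat the acid step as a prewash, using 0.1 M HCl for about an hour, and keep the liquor only if you want the fucoidan.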